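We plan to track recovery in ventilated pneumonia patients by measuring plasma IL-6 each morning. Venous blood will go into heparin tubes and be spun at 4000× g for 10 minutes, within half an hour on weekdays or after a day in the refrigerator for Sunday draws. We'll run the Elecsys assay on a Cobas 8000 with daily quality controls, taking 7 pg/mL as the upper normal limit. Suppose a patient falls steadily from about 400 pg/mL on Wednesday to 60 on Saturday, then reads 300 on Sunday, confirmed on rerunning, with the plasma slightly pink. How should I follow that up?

The Sunday sample differs from the others in both its handling and its colour, so the question is whether either could add about 240 pg/mL. Agreement on rerunning excludes a random analytical error, but says nothing about changes inside the tube.

Leukocytes left in heparinised whole blood can make IL-6, particularly if the blood is warm and exposed to endotoxin. That requires active transcription, translation and secretion, all of which are strongly suppressed at refrigerator temperature. Blood cells hold little preformed IL-6, and the protein itself is reasonably stable over a cold day. Prompt refrigeration should therefore produce only a modest shift, far short of fivefold. The explanation would become credible only if the tube had actually spent hours warm.

The pink colour suggests mild haemolysis, plausibly from collection or prolonged contact with cells. Red cells are not a substantial enough source of IL-6 to explain the increase, and this washed electrochemiluminescence sandwich assay tolerates slight haemolysis well. The analyser's haemolysis index can confirm that the sample is within the assay's limit.

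The rise is most likely real and should be treated as renewed inflammation. The treating team should hear promptly, especially because the result is already a day old when it is measured. Draw a fresh sample now and spin it within half an hour, adding CRP, procalcitonin, a blood count and lactate, and check the Sunday tube's identity and storage record without delaying assessment. Review temperature, oxygenation, secretions and vasopressor needs, with cultures and chest imaging as indicated. Likely causes include a new ventilator-associated infection, line or urinary infection, empyema, aspiration, thrombosis or a recent procedure. IL-6 alone does not justify changing antibiotics, and because it clears quickly, a lower repeat value could reflect a transient episode without invalidating Sunday's reading.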